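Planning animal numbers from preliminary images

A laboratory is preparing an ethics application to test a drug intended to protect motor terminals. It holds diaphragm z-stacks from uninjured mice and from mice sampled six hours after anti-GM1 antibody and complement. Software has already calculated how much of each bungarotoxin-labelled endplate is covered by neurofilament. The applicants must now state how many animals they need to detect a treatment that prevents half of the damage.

A sample size is only useful if the outcome responds to injury. At six hours, broken neurofilament can still cover the endplate. Coverage then understates the damage, and the calculation demands far too many mice.

Evidence for this behaviour is sparse, so the applicants should inspect their own injured tissue. If pieces persist, they should fix scoring criteria and rescore it blind, choosing at least 100 endplates per animal by bungarotoxin alone. Each terminal is followed through its stack and recorded as normal (continuous branches), fragmented (disconnected staining, however extensive) or absent. The outcome for each animal is 100 × normal / (normal + fragmented + absent). Uninjured animals should approach 100%, and a second blinded observer should concur.

Let d be half the difference between the uninjured and injured means, and s the between-animal standard deviation. For 80% power at a two-sided 5% level, each group needs roughly 16 × s² / d² mice. Small preliminary samples estimate s poorly, so a generous value is prudent. The application should name percentage normal as its primary outcome.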